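Solids assumed to be inert can capture dissolved molecules through many weak contacts. An enzyme that rejoins sugar chains, for example, looks feeble on cellulose, probably because it sticks to the fibres and reaches few chains. The loss is easily mistaken for a preference for soluble substrates.

Similarly, gauze used to collect salmon mucus gives falsely low antibody readings, probably by keeping some antibody. In both cases, a material's grip may be passing for a biological difference.

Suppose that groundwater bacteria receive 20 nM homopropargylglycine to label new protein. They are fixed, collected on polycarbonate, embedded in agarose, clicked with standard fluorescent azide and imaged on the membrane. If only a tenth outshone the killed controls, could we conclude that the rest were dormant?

Here too, a dissolved reagent meets a supposedly passive solid, which may keep some. Agarose corresponds to the fibres and gauze, and dye to the protein. Because this solid is photographed, anything retained would raise background, hiding faint cells and exaggerating dormancy.

In sluggish marine samples, embedding first roughly doubles background, possibly through dye retention. For groundwater, check by comparing embedded and bare wedges before concluding anything. Click the bare ones for 30 minutes with 5–10 µM picolyl azide, since standard azide separately misses about half the active marine cells. Wash three times and embed afterwards, if needed. Transfer cells to slides coated with 3% gelatine, which should cut background about threefold, and recount.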